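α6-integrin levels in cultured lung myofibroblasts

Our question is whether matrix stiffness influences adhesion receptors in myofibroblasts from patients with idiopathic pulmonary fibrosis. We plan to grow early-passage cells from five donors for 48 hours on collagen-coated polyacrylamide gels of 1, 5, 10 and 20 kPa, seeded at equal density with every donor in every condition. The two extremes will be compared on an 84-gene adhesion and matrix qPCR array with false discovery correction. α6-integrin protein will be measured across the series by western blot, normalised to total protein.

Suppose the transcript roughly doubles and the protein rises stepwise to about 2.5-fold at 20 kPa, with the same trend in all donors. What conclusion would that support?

My first question is whether anything besides stiffness changes along this gel series. Polyacrylamide is stiffened by adding monomer or crosslinker, which also shrinks its pores and could alter how collagen is anchored. To explain the result, that would have to change what the cells encounter progressively across four gels, enough to raise a receptor 2.5-fold. Yet the pores are on the nanometre scale, far too small for cells to enter, the polymer itself binds very little protein, and the same collagen coating supplies the adhesive surface throughout. Against a twentyfold change in modulus, spanning the range to which fibroblasts respond strongly, those differences seem unlikely to dominate. A second material would extend the finding, but I don't need one to interpret it.

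I also wonder whether greater spreading and proliferation on stiff gels could create an apparent increase. Equal seeding and only 48 hours of growth limit how far the densities of primary cells can diverge. Normalising to total protein accounts for having more or larger cells, and avoids relying on a cytoskeletal loading control that might itself respond to stiffness. The transcript moving by a similar amount gives me agreement from a separate measurement. If the cells become more contractile on stiff gels and that raises α6, I would count it as part of the stiffness response.

So I would conclude that increasing matrix stiffness raises α6-integrin expression in cultured myofibroblasts from patients with idiopathic pulmonary fibrosis, with roughly twice the transcript and a graded rise to about 2.5 times the protein between 1 and 20 kPa, consistently across these five donors. Whether the extra protein reaches the cell surface or contributes to fibrosis is a separate question, but the conclusion about expression stands.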